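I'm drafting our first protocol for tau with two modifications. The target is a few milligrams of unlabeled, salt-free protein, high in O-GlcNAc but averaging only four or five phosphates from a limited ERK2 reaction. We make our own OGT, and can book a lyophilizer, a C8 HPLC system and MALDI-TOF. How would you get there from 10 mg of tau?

Bear in mind that a low average level of modification can still mean a great many different molecules, because both number and position vary. Any purification that must detect one more small change then has to find it against that uneven background.

Your few phosphates would provide the background, and the small change is the GlcNAc that OGT adds to only part of the tau. Even at four or five phosphates, C8 gives no detectable sugar enrichment, probably because the phosphoforms overlap. Taking a narrow cut would cost protein without raising occupancy.

Do all your enrichment before ERK2, while the column can still deliver it. Even heavy phosphorylation helps OGT only about 1.4-fold. Run OGT for three days at 31°C, heat at 75°C for 15 minutes, spin, and fractionate on C8. Save the fractions that MALDI-TOF shows to be richest. Lyophilize the others, desalt into ammonium bicarbonate, lyophilize again and repeat the cycle. Then run your limited kinase reaction on the desalted, enriched pools. Sugar changes the total little, though it can reduce phosphorylation at nearby sites, so check the count as added mass divided by 80 Da. Finally, heat, spin, desalt and dry the whole product.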